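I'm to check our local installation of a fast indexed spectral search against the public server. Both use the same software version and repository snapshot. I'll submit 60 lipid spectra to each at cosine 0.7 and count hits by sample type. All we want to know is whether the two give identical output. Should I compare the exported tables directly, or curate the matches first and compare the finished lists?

Counting straight from an indexed score gives me pause. These searches compare simplified spectra, which probably conceals conflicting peaks, and most lipid hits can fail when scored on the originals. Anyone mapping where a lipid occurs has to rescore every hit first.

But that error matters when a hit is taken as evidence of a compound. My only claim will be that two installations agree. A spurious hit on the server ought to appear locally too, and its absence would be just as informative as that of a real one. Curating could even erase a discrepancy.

I'll compare the exports directly, checking identifiers, reported scores and counts for all 60 queries.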